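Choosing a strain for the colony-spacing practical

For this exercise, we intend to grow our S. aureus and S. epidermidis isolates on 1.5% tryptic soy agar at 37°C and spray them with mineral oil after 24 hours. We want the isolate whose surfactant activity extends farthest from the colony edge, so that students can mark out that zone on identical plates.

Halo size needs support from a drop-spreading assay when the aim is to call one isolate the most active, because an S. aureus strain with a narrower halo than S. epidermidis can have the more active colony extract. This exercise asks about distance across the plate, which the halo measures directly. A stronger extract from another isolate would not alter the choice.

1. Spot 5 µL from each of three independent overnight broth cultures per isolate, so that a consistent lead can be told from ordinary variation.
2. Space the spots well apart, because overlapping halos are hard to measure.
3. Incubate for 24 hours at 37°C on the agar the class will use, so that the distances apply to their plates.
4. Apply a fine mineral oil mist and photograph immediately, so that every plate is recorded at the same stage.
5. Measure from the colony edge to the outer boundary of the halo, which keeps colony width out of the distance.
6. Average the replicates and give the class the isolate with the widest halo.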